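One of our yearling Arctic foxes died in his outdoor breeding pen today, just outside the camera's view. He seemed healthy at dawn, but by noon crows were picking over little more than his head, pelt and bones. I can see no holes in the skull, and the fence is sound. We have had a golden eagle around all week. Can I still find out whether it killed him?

Possibly, and your best chance may be between his teeth. The fatal wounds may be eaten, while feathers from a defensive bite can remain. Before shifting him, note whether his jaws are clamped, then search back to the throat. Photograph any feathers and send them, dry and separately packed, for identification. Eagle feathers there mean a probable kill unless something suggests another killer, though experience with this sign is slight. Their absence settles nothing. Afterward, skin the upper neck and shoulders, where bloodied talon punctures would establish it. Neither an unmarked skull nor cut ribs clears the eagle. Check for struggle marks as well.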